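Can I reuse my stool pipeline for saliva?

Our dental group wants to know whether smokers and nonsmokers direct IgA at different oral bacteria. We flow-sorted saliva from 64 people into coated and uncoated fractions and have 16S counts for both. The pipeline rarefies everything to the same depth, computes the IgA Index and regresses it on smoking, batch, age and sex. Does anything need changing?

Add one term, for stool as well as saliva. When a person's two fractions start with unequal read totals, that inequality can still show in the index after rarefying. Rare taxa may already have dropped out of the smaller library, making them look enriched in its partner. That explanation is tentative, and you will need to measure how much it matters in saliva.

Take the totals before rarefaction and define rel_depth = log2(coated reads / uncoated reads). Inspect it by smoking status and batch, and test it by PERMANOVA on Euclidean distances between index profiles. Then fit index ~ smoking + rel_depth + batch + age + sex per taxon, controlling false discoveries and bootstrapping the hits.

Be wary of associations that appear only in your old model, but publish both versions. Smoking could change overall coating and hence library size, which your sorted cell counts and IgA+ percentages will help you judge. If smokers and nonsmokers share almost no rel_depth values, the two influences cannot be untangled without sequencing again at comparable depths.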